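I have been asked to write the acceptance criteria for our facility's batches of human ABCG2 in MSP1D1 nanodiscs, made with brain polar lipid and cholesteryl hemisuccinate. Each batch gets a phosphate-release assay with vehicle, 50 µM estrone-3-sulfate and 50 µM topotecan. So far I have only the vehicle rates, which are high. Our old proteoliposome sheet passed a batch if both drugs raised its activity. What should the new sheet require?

First I must set each drug's expected direction for the discs themselves: estrone-3-sulfate above vehicle, topotecan below it. Copying the liposome rule would reject good batches. Empty ABCG2 cycles so quickly in these discs that carrying topotecan slows it, probably because the bulkier drug delays closure of the nucleotide-binding domains. Estrone-3-sulfate still accelerates it, so that remains my stimulation control.

The evidence for this reversal is narrow. Before fixing numerical limits, I will titrate both drugs on two independent reconstitutions, with vehicle and the inhibitor Ko143 on every plate.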